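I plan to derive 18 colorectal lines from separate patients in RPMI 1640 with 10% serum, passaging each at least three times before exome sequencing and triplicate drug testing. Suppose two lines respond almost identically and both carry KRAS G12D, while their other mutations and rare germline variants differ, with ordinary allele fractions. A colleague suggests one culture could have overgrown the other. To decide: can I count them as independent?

I start with what overgrowth would leave behind. It is a fair worry when many cultures are handled together, and a faster line can take over within a few passages. But if one had replaced the other, both exomes would carry the same person's germline variants and most of the same somatic mutations. These two differ in both, and drift in culture cannot produce another person's inherited variants.

Could a partial mixture explain the drug responses? To make them nearly identical, the intruder would probably have to form a large share of the culture. I would then see its private variants in both exomes, with diluted allele fractions in the mixed line. Distinct variants at ordinary fractions argue against that. A trace contaminant could escape detection, but would hardly dictate a short drug assay on cells from about the same passage.

The similarities need no special explanation. KRAS G12D occurs in roughly one in eight colorectal cancers, so I would expect about two among 18, and unrelated lines can readily respond alike.

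So yes, I would count them as independent lines. The exomes already answer the colleague's question, and I would report the distinct germline genotypes as the evidence.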